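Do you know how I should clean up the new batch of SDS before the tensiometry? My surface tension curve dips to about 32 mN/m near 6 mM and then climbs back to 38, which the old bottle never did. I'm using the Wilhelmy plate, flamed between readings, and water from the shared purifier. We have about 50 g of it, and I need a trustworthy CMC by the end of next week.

Recrystallise it from ethanol. That dip is the classic sign of dodecanol, which lowers the tension until micelles form and solubilise it.

Dissolve 20 g in roughly 200 mL of absolute ethanol at 60 to 70 °C in a water bath, away from your burner, adding more as needed. Filter hot, cool slowly, then chill. Collect the crystals, rinse with cold ethanol and repeat. Dry under vacuum to constant weight at no more than 40 °C. Allow three days, expect losses, and weigh the powder in a hood.

Check that your water reads a steady 72 mN/m at 25 °C, then test 5, 6, 7, 8 and 10 mM. If the dip survives, Soxhlet extract the dry solid overnight with petroleum ether, which removes dodecanol and leaves the SDS. If it persists after that, try another water source and acid-rinsed glassware, since traces of calcium also lower the tension.

For the final curve, run about twelve concentrations from 1 to 20 mM at 25 °C. Make solutions that day, because SDS slowly hydrolyses back to dodecanol. You should see a clean break near 8.2 mM and a plateau around 38 to 39 mN/m.

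Measure conductivity against concentration too. Its change of slope is much less sensitive to trace dodecanol, so it protects your deadline.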